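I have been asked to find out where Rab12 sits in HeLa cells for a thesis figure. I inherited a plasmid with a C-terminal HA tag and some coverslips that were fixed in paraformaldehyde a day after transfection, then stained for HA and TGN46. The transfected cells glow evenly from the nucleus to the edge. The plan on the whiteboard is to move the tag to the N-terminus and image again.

An N-terminal tag is safer, since Rabs are prenylated at the other end, but it will not clear this glow. With either tag, overexpressed Rab12 has a cytosolic pool that hides its Golgi pool. Fixation crosslinks that soluble protein beyond the reach of later detergent, so I need to let it out before I fix.

I will chill a buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate. Live cells get two washes, then 5 minutes on ice in buffer with 40 µg/mL digitonin, which opens the plasma membrane and largely spares organelles. I will rinse, give them 5 minutes in fivefold buffer, rinse in normal buffer, and only then fix and stain.

Other labs report mixed results, so I need my own checks. Soluble GFP should wash out, TGN46 should look as it does on an unextracted coverslip, and untransfected cells should lack HA signal. The legend will say "extraction-resistant Rab12," because I cannot exclude other locations. Recloning can wait.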